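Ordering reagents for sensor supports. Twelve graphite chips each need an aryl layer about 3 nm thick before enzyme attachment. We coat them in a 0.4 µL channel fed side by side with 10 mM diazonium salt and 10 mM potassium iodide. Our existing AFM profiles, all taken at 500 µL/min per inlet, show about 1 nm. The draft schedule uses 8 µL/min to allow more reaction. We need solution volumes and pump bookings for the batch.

1. Settle the flow before ordering. Thickness peaks at an intermediate rate, apparently because iodine, a byproduct, accumulates in slow streams and destroys the aryl radicals. The draft could leave all twelve chips too thin.

2. Divide channel volume by combined flow to get residence time. The draft gives 1.5 seconds. A better first guess is 0.2 seconds, or 60 µL/min per inlet.

3. Coat spare chips at 20, 60 and 180 µL/min per inlet for equal times, because the optimum is poorly established and varies between channels. Compare AFM step heights at one position, and extend the range if an end value wins.

4. Hold the winning flow and lengthen the run until you reach 3 nm. Extra time delivers more radicals without raising the steady iodine level. Allow roughly two hours, since growth slows after the first layer.

5. Order from the confirmed settings, because both determine consumption. Each solution's volume is inlet flow × time × chip count. At 60 µL/min for 120 minutes, you need about 86 mL of each and 24 pump hours, plus trials.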